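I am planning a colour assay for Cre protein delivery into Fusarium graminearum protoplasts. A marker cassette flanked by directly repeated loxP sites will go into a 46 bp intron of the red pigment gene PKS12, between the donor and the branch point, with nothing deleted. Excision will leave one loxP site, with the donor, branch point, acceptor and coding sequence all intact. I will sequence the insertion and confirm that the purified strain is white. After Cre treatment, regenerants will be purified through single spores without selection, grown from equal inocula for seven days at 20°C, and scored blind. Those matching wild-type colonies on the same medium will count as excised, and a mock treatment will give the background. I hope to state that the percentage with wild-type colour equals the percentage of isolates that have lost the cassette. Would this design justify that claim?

Your claim needs every wild-type-coloured isolate to have lost the cassette, and every isolate that has lost it to develop wild-type colour. The first looks well supported. You will confirm a white starting strain, single-spore purification should resolve mixed colonies, and the mock will reveal spontaneous reversion. Equal inocula, matched medium and blind scoring deal with most ordinary variation in pigment.

The second depends on the intron that Cre leaves behind. A loxP site adds 34 bases, taking it from 46 to at least 80. That length alone is plausible for a fungal intron, and inserting upstream of the branch point preserves the spacing to the acceptor. However, loxP contains two 13-base inverted repeats, so its transcript can fold into a stable hairpin, here close to both the donor and the branch point. In one orientation, its spacer also contains GTATGC, which resembles a fungal splice donor. Keeping the original splice signals therefore does not guarantee that they will be used efficiently, although labs have had mixed results on whether a loxP site in a short intron harms the gene.

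What would poor splicing do to your count? Retaining an 80-base intron would shift the reading frame, and using a false donor could also spoil the protein. A correctly excised isolate might make less PKS12 and grow pink, pale or even white. Your rule would score it as unexcised, so successful Cre delivery could look inefficient or absent. Neither the mock nor sequencing the starting insertion would warn you, because neither tests the function of the excised allele. Pigment might tolerate a moderate loss of enzyme, but nothing in the design establishes that.

As it stands, I would not claim equality. First obtain a strain carrying exactly the single-loxP allele, by direct replacement or by PCR screening regenerants regardless of colour, and grow it under your scoring conditions. If it is clearly distinguishable from the white parent, use it as your colour standard, and otherwise score excision by PCR. I cannot predict how much pigment the remaining site will cost, but I am confident that until you know, wild-type colour gives only a lower bound.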